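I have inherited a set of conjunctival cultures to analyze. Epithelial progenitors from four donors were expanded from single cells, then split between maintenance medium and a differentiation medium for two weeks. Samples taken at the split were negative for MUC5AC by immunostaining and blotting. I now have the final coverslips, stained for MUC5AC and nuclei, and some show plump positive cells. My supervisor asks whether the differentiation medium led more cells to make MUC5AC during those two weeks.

The usual approach is to count stained cells at the end, and its weakness is that a stain cannot date the mucin. That matters when a culture starts from tissue containing loaded goblet cells. Such cells can remain positive, and go on releasing mucin, after the transcript has disappeared. Showing continued production then takes repeated measurements of message, large protein, stores and secretion, anchored to fresh donor epithelium.

Could inherited mucin explain my coverslips? These populations grew from single progenitors and had no detectable MUC5AC by either test when treatment began. They had no store to carry forward. Any specific signal now present was made during the two weeks my supervisor is asking about, so the endpoint count is the right measurement.

First, I will confirm that the positive control stained and that the control without primary antibody is dark. I will use those to fix one exposure and one threshold for both media.

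Second, I will hide the treatment labels and image evenly spaced fields on every coverslip, so that I am not drawn toward attractive clusters.

Third, I will count nuclei and cells with cytoplasmic MUC5AC. The percentage positive is 100 times the positive cells divided by all nuclei. I will record both counts per area too, in case one medium simply leaves fewer cells attached.

Fourth, I will average replicate coverslips within each donor and medium, then subtract the maintenance value from the differentiation value. That gives four paired differences, however many fields I photograph.

Finally, I will plot all four pairs and report the mean difference with its confidence interval, which may be wide with so few donors.

If the differentiation medium gives consistently more positive cells, I will say that it led more cells to make MUC5AC during treatment. I can start counting this afternoon.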